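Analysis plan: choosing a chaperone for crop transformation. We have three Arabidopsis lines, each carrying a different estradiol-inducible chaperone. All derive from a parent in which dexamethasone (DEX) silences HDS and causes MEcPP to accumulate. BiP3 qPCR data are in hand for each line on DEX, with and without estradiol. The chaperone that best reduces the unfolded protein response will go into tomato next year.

Ranking will wait for a run that includes the parent on DEX plus estradiol. Estradiol can lower MEcPP-triggered BiP3 expression in plants with no estradiol-inducible construct, while leaving silencing and MEcPP intact. Our existing data could therefore make three inactive chaperones look protective. Evidence for this suppression is limited, so we will measure it directly.

The parent and each candidate will receive DEX plus vehicle or DEX plus estradiol, side by side. These groups take priority over unstressed baselines. Estradiol will be applied after germination, at the lowest dose and shortest exposure that reliably induce the proteins.

Each replicate will be scored as Ct(reference) − Ct(BiP3). A candidate's log2 effect is its mean change with estradiol minus the parent's mean change. We will test this genotype × estradiol interaction by two-way ANOVA and report its confidence interval. We will also verify comparable silencing and compare the DEX-plus-vehicle groups for leakiness or insertion effects.

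A candidate will advance only if its drop clearly exceeds the parent's. If estradiol nearly eliminates the parental response, selection will use independent constitutive lines.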